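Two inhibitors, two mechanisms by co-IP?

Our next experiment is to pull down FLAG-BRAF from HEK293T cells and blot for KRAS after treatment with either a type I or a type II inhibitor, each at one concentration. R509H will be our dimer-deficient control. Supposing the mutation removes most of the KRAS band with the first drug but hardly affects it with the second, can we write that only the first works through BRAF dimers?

Neither half of that conclusion would follow. R509H costs representative type I inhibitors about four- to sevenfold in binding to purified kinase domain, so your faint band could partly reflect less bound drug. Representative type II inhibitors bind normally and still dimerize the mutant in these cells, at two- to fourfold lower potency, so your strong band could still involve dimers.

Add two measurements for each drug.

1. Compete it against a fluorescent ATP-site tracer on purified wild-type and mutant domains. Get a separate tracer Kd for each protein, use little enough protein to avoid ligand depletion, and convert with Ki = IC50 / (1 + [tracer]/Kd).
2. Expand the co-IP to several concentrations and measure BRAF-BRAF BRET for both variants over that range.

You need intact binding and no induced dimers. Where binding falls, try concentrations verified to saturate both proteins in cells before switching compound or mutant. For a pair that passes, read a lost band as supporting dependence and a retained band as supporting independence. Otherwise, show the blots and leave the mechanism open.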